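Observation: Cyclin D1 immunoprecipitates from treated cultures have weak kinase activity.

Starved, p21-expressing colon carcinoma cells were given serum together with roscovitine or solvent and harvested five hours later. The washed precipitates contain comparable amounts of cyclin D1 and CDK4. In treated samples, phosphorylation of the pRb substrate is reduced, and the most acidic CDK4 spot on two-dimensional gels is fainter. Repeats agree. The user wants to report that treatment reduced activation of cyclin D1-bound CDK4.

Assessment: The straightforward reading is correct, and nothing needs fixing.

Cyclin pull-downs can mislead after a short exposure of p21-rich cells to palbociclib. That drug should wash off, and it apparently leaves active CDK4 free of p21. Cyclin precipitates then retain phosphorylation and activity while p21 precipitates lose both, so each must be measured separately.

These cultures received roscovitine for the entire stimulation. Sustained CDK2 inhibition in p21-expressing cells is expected to lower T172 phosphorylation in the cyclin-bound pool itself. The fainter acidic spot reflects a covalent difference established in the cells, which rinsing away an inhibitor does not undo. Comparable CDK4 recovery also rules out poor precipitation as the reason for the weak activity.

Procedure: Quantify the existing samples as usual. Divide the acidic spot by total CDK4 on each gel, and divide substrate phosphorylation by recovered CDK4. Express both relative to solvent, and show recovery and the variation between repeats. Report reduced activation of cyclin D1-bound CDK4, without implying that roscovitine acts directly on CDK4. This conclusion requires no additional p21 precipitation.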